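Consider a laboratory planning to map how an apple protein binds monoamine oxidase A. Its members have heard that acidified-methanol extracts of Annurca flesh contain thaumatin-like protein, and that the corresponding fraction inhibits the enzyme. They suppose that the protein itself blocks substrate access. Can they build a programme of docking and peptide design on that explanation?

The fraction does inhibit at low micromolar concentrations, and the protein is the likely agent. However, bound or co-eluting polyphenols could be responsible, and inhibition alone establishes no binding site.

Locate the protein by SDS-PAGE, separate it by gel filtration, and compare one batch before and after removal, allowing for phenolic recovery. Then analyse the protein fraction for phenolics and assay it after protease treatment, confirming digestion and including a protease-only control. Lost inhibition with negligible phenolics would support the protein's role. Peptide design should wait for that evidence.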